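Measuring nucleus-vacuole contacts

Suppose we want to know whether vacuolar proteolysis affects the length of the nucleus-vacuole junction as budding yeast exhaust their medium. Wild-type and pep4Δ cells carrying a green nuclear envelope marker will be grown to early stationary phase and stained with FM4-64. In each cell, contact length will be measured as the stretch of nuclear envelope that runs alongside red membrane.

First establish that the red membrane is vacuolar. FM4-64 reportedly arrives later in early stationary cells, making the 0.5 h log-phase chase risky. At this stage pep4Δ lags behind wild type, and many cells retain surface and punctate dye after 3 h, which could distort contact lengths.

Pulse with 2 µM dye for 5 min, wash, and chase for 3 h. In both strains, at equal culture age, count clean vacuolar rims against surface or punctate staining. Trace contacts from the dye where nearly all cells label cleanly, and otherwise use a validated vacuolar membrane marker.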